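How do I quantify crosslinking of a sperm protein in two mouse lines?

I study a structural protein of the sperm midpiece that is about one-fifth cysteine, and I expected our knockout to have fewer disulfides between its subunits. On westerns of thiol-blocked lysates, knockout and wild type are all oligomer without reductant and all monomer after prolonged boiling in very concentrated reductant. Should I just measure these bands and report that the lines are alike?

A subunit runs as oligomer whether one disulfide anchors it or many, so your two endpoints could look identical despite different crosslinking. Intermediate reduction should free loosely anchored subunits sooner. Try both lysates side by side at 0, 1, 4, 10 and 30% β-mercaptoethanol, adjusting this exploratory range as needed. Even a routine 4% may act only partially here. Equalize protein concentration, heating and exposure time. Where wild type gives both forms, compare oligomer as a share of total lane signal, then replicate at that dose. Interpret differences as altered susceptibility to reduction.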